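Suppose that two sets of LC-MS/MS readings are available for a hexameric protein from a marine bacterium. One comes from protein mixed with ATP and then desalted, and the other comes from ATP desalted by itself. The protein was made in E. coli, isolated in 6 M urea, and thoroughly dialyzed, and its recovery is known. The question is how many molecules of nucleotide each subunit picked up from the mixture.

Extraction releases nucleotide regardless of origin, including host ATP and ADP that survived urea and dialysis. Thus, in moles, signal = blank + monomer × (inherited occupancy + gain).

Subtracting the ATP-only blank and dividing by monomer leaves both terms. To isolate the inherited one, process the same batch without ATP, alongside buffer. Using each sample's recovered monomer gives:

Gain = (protein with ATP − ATP alone)/monomer − (protein without ATP − buffer)/monomer.

The inherited term is probably small, mattering most at low occupancy, but evidence is scant, so measure it for each preparation.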